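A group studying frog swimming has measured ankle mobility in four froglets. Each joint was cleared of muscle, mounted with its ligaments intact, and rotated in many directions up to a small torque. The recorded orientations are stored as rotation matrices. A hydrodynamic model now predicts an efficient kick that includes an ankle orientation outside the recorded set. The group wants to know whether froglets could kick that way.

Start with what one recorded endpoint represents. For individual i, write Mᵢ = Lᵢ − dᵢ, where Lᵢ is the joint's true limit and dᵢ is the motion missed through cautious loading, sparse sampling or mounting.

Suppose first that every dᵢ is zero. Among n specimens and one new animal, each is equally likely to be the most mobile. The newcomer therefore exceeds all the specimens with probability 1/(n + 1), here one in five. Positive dᵢ raises that chance. Thus the largest M is no upper bound, even with the muscles gone.

The useful quantity is consequently the excess relative to individual variation. For predicted orientation A, minimise arccos((trace(AᵀB) − 1)/2) over all recorded orientations B. Next, withhold each froglet and find its greatest such distance from the other three. If the kick's distance is comparable, and the bones neither overlap nor disarticulate, these data cannot exclude it.

Any shortfall shared by all four cancels in that comparison, and its size is poorly known. The deciding evidence must therefore come from living froglets, with bone poses recorded throughout the kick, ideally by biplanar X-ray video.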